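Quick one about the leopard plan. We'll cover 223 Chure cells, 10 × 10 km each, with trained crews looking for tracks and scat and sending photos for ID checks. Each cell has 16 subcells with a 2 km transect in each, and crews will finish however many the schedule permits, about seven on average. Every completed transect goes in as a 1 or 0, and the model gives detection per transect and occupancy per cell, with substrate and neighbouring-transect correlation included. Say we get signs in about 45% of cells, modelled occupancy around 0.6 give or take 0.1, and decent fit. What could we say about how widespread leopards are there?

I'll follow a sign from the leopard to the estimate. An animal crosses a cell and leaves tracks or scat, some of it on routes nobody walks. Rain, livestock and hard ground remove more, and crews overlook some of the rest. Those losses lower detection, which is what the repeated transects and substrate term estimate. A surviving sign then gets identified, and could turn into a false record if it came from a dog or another cat. Photo checks should keep that small for tracks, though scat is harder. To explain the estimate away, errors would have to be the only evidence in many cells, which seems unlikely if doubtful signs are dropped.

Next the sign becomes a 1, and I wonder about unequal walking. Signs in 45% of cells against occupancy of 0.6 imply that about three quarters of used cells were detected, or roughly 0.18 per transect, ignoring correlation. Four transects would then find leopards about 55% of the time, and ten about 86%. That is a large difference, but every transect is the same length and the model counts how many each cell received. Provided unwalked ones remain missing, short surveys simply carry less information. Substantial bias would need effort to track the signs themselves, and stopping for the schedule gives little reason to expect that.

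Finally, the 1s become occupancy. One leopard can mark several cells, and signs persist after it leaves, so the number describes use and leaves abundance behind.

I would say that leopards are widespread, using an estimated 60% of surveyed Chure cells during the survey period, with a range of about 50–70%. That is roughly 134 of 223 cells (about 110–155), against about 100 with observed signs. It doesn't mean that they use all the ground within those cells or breed in each.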